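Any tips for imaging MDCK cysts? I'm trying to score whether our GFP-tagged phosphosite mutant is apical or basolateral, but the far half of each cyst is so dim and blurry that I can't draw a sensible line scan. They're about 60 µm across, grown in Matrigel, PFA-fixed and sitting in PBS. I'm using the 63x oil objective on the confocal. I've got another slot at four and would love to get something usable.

Switch to a water-immersion objective if there is one, ideally a 40x or 63x with an NA of 1.1 to 1.2. Your likeliest problem is spherical aberration from focusing through oil (refractive index 1.52) into PBS (1.33), which makes the image dimmer and blurrier with depth. Use #1.5 glass and adjust the correction collar for the brightest image at the middle of a cyst. A silicone or glycerol objective is the next best choice.

If you only have oil, bring the sample closer to its index. Start one well now, taking it through 25%, 50% and 80% glycerol in PBS at about pH 8, for 15 to 20 minutes each, and leave it in fresh 80% until four. Gradual steps help keep the lumens from collapsing. Avoid hard-setting mountants, which can flatten cysts, and solvent clearing, which can kill GFP.

You also don't need the far half to score polarity. One section through the widest part of the lumen shows apical, lateral and basal membranes at the same depth. Pick single-lumen cysts closest to the glass, so that plane is only 30 to 40 µm in. This alone may rescue today's session. Start with a 1 Airy unit pinhole, 100 to 150 nm pixels and four-line averaging, avoiding saturation, and open the pinhole to 1.5 if signal is scarce.

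Draw lines about 10 pixels wide from lumen to matrix, avoiding nuclei, and calculate background-subtracted apical to basal ratios for several cells per cyst. Check the lateral borders too, remembering that each contains two membranes. Aim for 15 to 20 cysts per construct, with wild type imaged identically. If you have time, permeabilize and add far-red phalloidin for an hour before any glycerol, to mark the apical surface independently.

If even the lowest cysts sit too deep, seed the next batch on a thin Matrigel coat with 2% Matrigel in the medium so they grow near the glass.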